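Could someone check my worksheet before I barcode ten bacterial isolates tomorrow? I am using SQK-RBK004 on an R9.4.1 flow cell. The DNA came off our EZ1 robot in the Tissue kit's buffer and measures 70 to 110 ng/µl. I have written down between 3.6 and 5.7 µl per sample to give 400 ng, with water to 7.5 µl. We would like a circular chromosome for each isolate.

Change every row to 2 µl of extract and 5.5 µl of nuclease-free water. Your arithmetic is correct, but those volumes also carry EZ1 buffer into the transposase reaction. More than 2 µl is reported to inhibit library preparation, with sodium azide the suspect, so the larger input could give you fewer reads.

The revised reactions will contain 140 to 220 ng. Accept that shortfall, because roughly 125 ng can be enough for a circular chromosome. None of these samples needs cleaning on that account. Save a 1× AMPure exchange into water for any future extract whose 2 µl holds far less than 125 ng.

Run until each barcode has at least 50× coverage, assemble with Flye, and give any open chromosome to a second assembler. If a good extract produces few reads, consider buffer carryover before adding DNA.

The limit is poorly documented and its cause is unconfirmed. You can check it with your two unused barcodes by running one isolate at its original volume and again after bead cleanup.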